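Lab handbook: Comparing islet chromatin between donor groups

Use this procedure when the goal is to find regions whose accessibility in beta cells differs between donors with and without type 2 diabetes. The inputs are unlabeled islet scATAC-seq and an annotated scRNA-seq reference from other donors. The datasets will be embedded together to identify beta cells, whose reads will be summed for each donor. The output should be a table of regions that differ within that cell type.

1. Integrate with GLUE or bindSC, without label supervision. Stray alpha or delta cells in the beta pool can mimic or mask a disease effect. Adding a linear RNA-label loss seems protective, but it seldom clearly helps deep-learning methods (scDML is the exception) and it worsens GLUE's labels.

2. Assign each ATAC cell by a vote of its 30 nearest RNA cells. On shared types, this nearly always does about as well as supervision, or better.

3. Consider types missing from the reference, because they will be misnamed. Screening with scGCN and hand-labeling its diffuse, low-confidence calls could be useful.

4. Require evidence before adding supervision. On annotated islet ATAC data, try zero and a few positive weights with several seeds and the same vote. Change the default only if balanced accuracy on held-out donors improves beyond seed variation. Check confidence on ATAC-only types too, since the loss inflates it in around half of methods.

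5. Otherwise, keep the unsupervised labels, sum beta cell counts by donor, and run the group comparison.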